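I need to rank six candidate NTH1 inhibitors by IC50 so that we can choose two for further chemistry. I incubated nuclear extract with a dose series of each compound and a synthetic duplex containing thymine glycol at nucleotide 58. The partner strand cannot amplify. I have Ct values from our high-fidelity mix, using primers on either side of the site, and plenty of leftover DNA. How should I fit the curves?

Remeasure the leftover DNA before fitting. Polymerases sometimes read through thymine glycol, so with flanking primers even complete inhibition can resemble residual repair. If your extract repairs only modestly, that background obscures much of the curve.

Order a primer that covers the lesion and ends one nucleotide beyond it. Numbering the damaged strand from its 5′ end, the primer's penultimate A faces 58 and its last base faces 57. Replace your mix with non-proofreading Taq. Expect damaged DNA to lag by roughly five to six cycles, whereas proofreading leaves about one. This placement has support from only one sequence context, so compare primers ending opposite 59 through 56 on pure damaged and undamaged templates.

For each dose, subtract the Ct of a lesion-free amplicon on the same molecule from the test Ct. Subtract the undamaged control's corresponding difference to obtain ΔΔCt. Calculate f = 2^(−ΔΔCt), then repair = (f − b)/(1 − b), where b is f for untreated damaged substrate.

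Normalize repair to vehicle, fit against log concentration, and rank the IC50 values with their confidence intervals.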